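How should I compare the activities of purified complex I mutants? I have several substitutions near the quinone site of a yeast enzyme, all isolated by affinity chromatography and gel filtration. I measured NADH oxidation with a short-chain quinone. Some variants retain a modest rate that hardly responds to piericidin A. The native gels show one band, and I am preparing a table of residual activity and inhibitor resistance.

Best answer: Repeat the assays with 200 µM deamino-NADH, with and without 1 µM piericidin A. Yeasts such as Yarrowia have an alternative dehydrogenase, NDH2, that can survive both columns and escape notice on native gels. It oxidizes NADH despite piericidin, making dead mutants look active and resistant, but barely uses deamino-NADH. Carryover varies, so no fixed correction works. A deamino-NADH rate that piericidin leaves unchanged and that matches inhibited wild type is background. Do not normalize it to enzyme content. Consider resistance only if the inhibited rate clearly exceeds that baseline, then titrate.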